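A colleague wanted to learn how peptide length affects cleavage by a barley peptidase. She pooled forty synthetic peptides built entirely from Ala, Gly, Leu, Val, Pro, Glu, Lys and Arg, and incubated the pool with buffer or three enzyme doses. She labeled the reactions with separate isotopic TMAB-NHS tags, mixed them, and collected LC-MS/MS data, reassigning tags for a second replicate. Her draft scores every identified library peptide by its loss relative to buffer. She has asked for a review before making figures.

Keep the whole library in the analysis and score it as she proposes. The concern with TMAB-NHS arises when peptides contain Tyr, His or Cys. Reagent impurities can iodinate the first two and cyanylate the third, depleting the normally tagged peptide by different amounts in different channels. Such peptides are ordinarily left out of quantification. Her eight building blocks include none of those residues, so neither the starting peptides nor their fragments offer a site for these reactions. No residue filter or search for those side products is needed.

The usual workflow is enough to finish the job.

1. Search the spectra against the forty sequences with TMAB on N-termini and Lys, allowing shortened forms so that cleavage products can be identified.

2. Check each assignment. The number of tags should equal the number of free amines, the charge should suit the sequence, and most strong fragments should match b or y ions.

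3. For every starting peptide at every dose, calculate the fraction cleaved as 1 − enzyme channel intensity / buffer channel intensity.

4. Classify peptides at the highest dose. Reasonable working limits are 60% or more for a good substrate and 20–60% for a weak one. Accept either call only when the lower doses support a consistent trend.

5. Put fragments that rise on enzyme treatment in their own table, and match them to parent peptides where possible to locate the cut sites.

6. Compare the two replicates. She has already changed the tag assignments, so she only needs to confirm that each loss tracks the amount of enzyme in both.

She can then plot cleavage against length using every peptide that was reliably identified and measured. The figure legend should state the library's composition, since her conclusions apply to peptides made from those eight amino acids.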